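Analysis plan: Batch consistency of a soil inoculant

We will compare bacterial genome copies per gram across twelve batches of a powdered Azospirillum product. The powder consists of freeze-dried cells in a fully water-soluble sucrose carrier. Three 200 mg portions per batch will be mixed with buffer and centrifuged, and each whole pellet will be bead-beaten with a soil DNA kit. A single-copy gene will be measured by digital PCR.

Extraction will proceed as proposed. Separating cells first matters when insoluble particles, such as sediment, enter the bead tube and cost more DNA than their attached cells contribute. That effect varies among matrices and laboratories, and is judged with whole-cell spikes. Our carrier dissolves, leaving no such particles to remove.

We will verify routine recovery with a counted cell control and check inhibition by dilution. Copies per gram will equal copies per µL of eluate × elution volume ÷ 0.2 g, reported as batch means with confidence intervals.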